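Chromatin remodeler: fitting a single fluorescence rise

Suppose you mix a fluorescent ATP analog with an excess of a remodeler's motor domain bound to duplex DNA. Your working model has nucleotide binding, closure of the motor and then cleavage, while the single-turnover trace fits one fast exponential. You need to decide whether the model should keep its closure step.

The first instinct is to average more shots and, if no second phase emerges, delete the step. Averaging cannot recover a change that produces no net signal. With helicases on single-stranded DNA, one analog can lack a phase seen with another. This is not established for remodelers or duplex DNA, so test your own system.

Begin by confirming that the analog is cleaved. Next, mix the motor-DNA complex with a large excess of labeled diphosphate at several concentrations. Fit kobs = kon[diphosphate] + koff, confirm koff by displacement with unlabeled ADP, and take Kd = koff/kon. The enzyme holds about [E]/([E] + Kd) of the product, using its concentration in the cell.

If much is released, its dimming could be offsetting a rise, so try a hydrolyzable analog with a more tightly held product. If nearly all is held, that explanation is unlikely, but try another label in case yours is insensitive.

Place a new phase before cleavage only if its rate is independent of enzyme concentration and it persists with same-label ATPγS, with negligible hydrolysis verified. If none appears, keep closure as an unresolved possibility.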